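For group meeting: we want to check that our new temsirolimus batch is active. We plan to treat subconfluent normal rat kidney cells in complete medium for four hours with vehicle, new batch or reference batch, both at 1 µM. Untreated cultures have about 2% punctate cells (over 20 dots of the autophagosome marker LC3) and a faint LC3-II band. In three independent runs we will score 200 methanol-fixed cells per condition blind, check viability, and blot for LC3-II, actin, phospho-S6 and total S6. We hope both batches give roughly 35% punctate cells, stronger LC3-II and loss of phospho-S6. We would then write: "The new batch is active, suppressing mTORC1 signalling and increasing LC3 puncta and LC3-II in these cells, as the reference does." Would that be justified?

My first concern is that more LC3 puncta and LC3-II could reflect either increased autophagosome formation or blocked clearance. A lysosomal inhibitor would help separate those, but our sentence says only that the markers increase. It makes no claim about flux, and the evidence for mTORC1 suppression comes separately from phospho-S6.

Could phospho-S6 fall for some other reason? Starvation or crowding could lower it, but subconfluent cells should not exhaust complete medium in four hours, and the vehicle cultures would reveal that or a solvent effect. Total S6 and actin cover protein loss and loading, while the viability check covers gross toxicity. Four hours is also ample, since S6 dephosphorylation normally takes tens of minutes.

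Next I wonder whether the counts can resolve the change. Going from 2% to 35% means about 4 versus 70 cells out of 200, with a sampling error of roughly three percentage points on the treated value. That is a large separation, and blind scoring across three independent runs addresses bias and daily variation. Methanol could affect the staining background, but it does so in every condition, and the blot does not depend on fixation. The faint starting LC3-II band leaves room to see an increase.

The dose needs more thought. Temsirolimus inhibits S6 phosphorylation at low nanomolar concentrations, so 1 µM is probably a hundredfold or more above what is needed. A batch that had lost 90% of its active material could therefore look just like the reference. That would undermine a claim of equal potency, but we are asking whether the batch is active, and “as the reference does” says only that both produce these effects. A dilution series would answer a question we have not posed.

None of these concerns defeats the wording. I would run the experiment as planned and, if the hoped-for changes appear relative to vehicle across the three runs with viability preserved, write the sentence as it stands.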